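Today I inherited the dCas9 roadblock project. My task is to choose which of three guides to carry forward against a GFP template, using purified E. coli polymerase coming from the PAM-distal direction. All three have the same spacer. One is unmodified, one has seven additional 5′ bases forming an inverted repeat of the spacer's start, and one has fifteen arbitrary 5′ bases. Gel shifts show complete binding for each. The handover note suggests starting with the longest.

I need to sort these by what the extra bases can pair with, since neither length nor binding predicts resistance to eviction. The arbitrary fifteen will dangle, probably helping the hybrid start to peel, so I expect that guide to block worst. The repeat can pair with the displaced DNA strand and bridge the bubble, so I expect it to cut read-through severalfold. I will start with the repeat and run both others beside it under identical chase conditions. Support for the tail penalty is thin, so I will measure its size myself.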